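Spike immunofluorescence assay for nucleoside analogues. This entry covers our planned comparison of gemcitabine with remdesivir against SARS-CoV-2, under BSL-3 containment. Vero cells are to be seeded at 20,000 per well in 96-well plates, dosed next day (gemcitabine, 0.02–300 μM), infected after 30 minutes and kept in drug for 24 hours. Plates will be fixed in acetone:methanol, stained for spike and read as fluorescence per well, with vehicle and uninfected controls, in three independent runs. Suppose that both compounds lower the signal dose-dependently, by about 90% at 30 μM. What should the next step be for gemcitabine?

Fluorescence per well reflects both how many cells remain and how much spike each makes. Gemcitabine inhibits ribonucleotide reductase and stalls DNA synthesis, so we should ask whether cell loss could account for the fall in signal.

To do so, it would have to remove most of the monolayer within 24 hours. Vero cells seeded at 20,000 per well should be approaching confluence at dosing, and gemcitabine mainly arrests dividing cells first, with substantial death usually taking two to three days. With a doubling time of roughly a day, even complete arrest would leave about half as many cells as in vehicle wells, and crowding will narrow that gap. Some early death could add to this and shift the apparent potency, but it is very unlikely to produce a tenfold fall at 30 μM.

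We would therefore treat gemcitabine as an antiviral hit in Vero cells and advance it to confirmation. We will fit the full curves for EC50 and EC90, since equal inhibition at one dose does not imply equal potency with remdesivir. The next experiment should measure viral RNA and infectious yield in a human airway line such as Calu-3, keeping remdesivir as the reference and including the usual matched viability curve to calculate a selectivity index. Human cells matter for this comparison because both drugs need intracellular activation, and Vero cells tend to understate remdesivir's potency.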